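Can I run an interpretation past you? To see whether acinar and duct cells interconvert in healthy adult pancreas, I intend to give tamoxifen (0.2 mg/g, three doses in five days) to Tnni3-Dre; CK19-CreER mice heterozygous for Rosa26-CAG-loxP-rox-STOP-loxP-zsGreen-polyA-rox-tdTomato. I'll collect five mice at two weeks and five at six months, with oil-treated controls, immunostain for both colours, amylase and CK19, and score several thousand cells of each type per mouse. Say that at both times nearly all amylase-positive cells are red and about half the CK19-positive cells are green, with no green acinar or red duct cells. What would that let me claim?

You could claim that there was no detectable conversion of acinar cells to duct cells, or of duct cells to acinar cells, in healthy adult pancreas over roughly six months. That supports each compartment maintaining itself under normal conditions.

With two recombinases in one animal, it is natural to ask whether a cell could turn on both colours and obscure its origin. The interleaved sites prevent that. Cre removes the STOP together with the first rox site, leaving a green allele that Dre cannot recombine. Dre removes the STOP, the second loxP site and zsGreen, leaving a red allele that Cre cannot recombine. Two colours would require two reporter copies, and your mice are heterozygous. Binucleate or polyploid acinar cells have extra copies, but a green signal in any of them would have been scored, and you saw none.

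A green duct cell that became acinar would therefore stay green even after switching on Dre, and a red acinar cell that became ductal would stay red. Those are exactly the cells you looked for. Nearly complete acinar labelling makes the test for acinar-to-duct conversion sensitive, and labelling half the ducts should reveal about half of any conversions the other way. With thousands of cells of each type in each of five mice, a contribution of even roughly 0.1% should have produced several such cells. The two-week group establishes that the labels started in the right compartments, and the six-month group shows that they stayed there.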